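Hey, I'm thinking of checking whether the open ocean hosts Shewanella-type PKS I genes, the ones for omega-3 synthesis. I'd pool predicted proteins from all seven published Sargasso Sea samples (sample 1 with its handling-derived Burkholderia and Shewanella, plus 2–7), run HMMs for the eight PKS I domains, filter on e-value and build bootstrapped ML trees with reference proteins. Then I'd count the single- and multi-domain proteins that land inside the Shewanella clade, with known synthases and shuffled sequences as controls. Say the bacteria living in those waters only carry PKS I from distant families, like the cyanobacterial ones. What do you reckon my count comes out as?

If the pool held only the resident bacteria, you'd expect about zero. The HMMs would pick up their PKS I domains, but the trees would place them with the cyanobacterial and other distant references.

The trouble is sample 1. Its Shewanella came from handling, but its DNA was sequenced along with everything else, and Shewanella commonly carry the pfa cluster for omega-3 synthesis. A trace contaminant might contribute no such genes, but this one makes up a substantial part of that sample, enough to cover much of its genome. Those proteins will pass your e-value filter and land inside the Shewanella clade with strong bootstrap support, because that is what they are. Your known synthases and shuffled sequences will behave perfectly too, since they test recognition and say nothing about where the DNA came from.

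Each cluster encodes a few PKS-type proteins, including the large multi-domain PfaA and PfaC, and fragmented assemblies can split these into more entries. As a rough guess, that gives a handful to a few dozen proteins, with more hits if you count domains separately.

I'd keep the sample labels, analyse samples 2–7 on their own, and check whether sample 1's hits sit on Shewanella scaffolds. Your pooled count will come out positive, falsely suggesting that these genes live in the open ocean, and it should drop to about zero once you remove sample 1.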